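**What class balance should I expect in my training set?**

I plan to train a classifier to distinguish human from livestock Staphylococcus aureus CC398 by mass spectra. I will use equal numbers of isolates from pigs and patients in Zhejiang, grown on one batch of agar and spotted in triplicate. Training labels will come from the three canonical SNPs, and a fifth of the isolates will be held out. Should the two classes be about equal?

**Best answer**

Notice that your labels depend on recognising one representative of a wider group. When a method does that, the other representatives get omitted or misidentified. Sequencing that captures only monophosphate RNA ends does both in a Bacillus mutant: it misses hydroxyl-ended cuts, then records their trimmed products as cuts in a different place.

Your SNPs capture the livestock lineage of Europe and North America, and "human" means only that an isolate isn't in it. So provisionally expect a large human class that includes many of your pig isolates, though herds may differ. The classifier would learn those errors, and the held-out set, labelled the same way, wouldn't expose them.

The reason is that China has a second animal-adapted CC398 clade, with pig MRSA among its members, that types as human. Take your labels from a recombination-masked core-genome tree containing Chinese animal, worker and patient genomes as well as international references. Keep methicillin-susceptible isolates in it. Use three classes: classic livestock, regional livestock and human-associated. Regional isolates should group with Chinese animal genomes and lack a complete immune evasion cluster, with tet(L) rather than tet(M) as corroboration. Leave unresolved isolates out of training.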